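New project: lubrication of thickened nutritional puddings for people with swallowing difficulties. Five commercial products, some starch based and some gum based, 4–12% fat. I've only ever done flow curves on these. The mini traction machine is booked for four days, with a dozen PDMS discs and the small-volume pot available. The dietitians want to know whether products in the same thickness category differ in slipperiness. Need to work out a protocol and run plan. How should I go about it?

I'd run each pudding three times on fresh loadings, then repeat with saliva, since amylase rapidly thins starch products and may change the ranking.

Start at 37 °C, 1 to 2 N and a 50% slide-to-roll ratio, with a PDMS ball if available. Equilibrate for five minutes, then sweep from 1 to 300 mm/s and back. Keep the first upward sweep as your main comparison, as it's closest to the intact pudding, and average only matching sweeps across loadings. Shear and warmth may change each pudding at a different rate, so pooling sweeps or discarding the first as running-in could hide real differences.

Use day one and two discs to practise, settle the cleaning routine, see how much friction changes between sweeps and check that pudding keeps feeding the contact, because thick samples can channel. On days two to four, run all five daily in random order, with and without saliva, allowing about 40 minutes per loading. Use three discs a day, rotating products across them, which leaves one spare. Clean with detergent, water and isopropanol, and check a glycerol reference between products, replacing the disc if it drifts.

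For saliva runs, mix four parts pudding with one part artificial saliva containing amylase, prewarmed, and keep the timing identical. If time gets tight, prioritise products sharing a category over dropping replicates.

Confirm the categories with IDDSI spoon tilt and fork tests, then compare friction at preselected speeds, say 10 and 50 mm/s, alongside your flow curves. Tell the dietitians that lower friction suggests greater slipperiness but doesn't establish safer swallowing.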